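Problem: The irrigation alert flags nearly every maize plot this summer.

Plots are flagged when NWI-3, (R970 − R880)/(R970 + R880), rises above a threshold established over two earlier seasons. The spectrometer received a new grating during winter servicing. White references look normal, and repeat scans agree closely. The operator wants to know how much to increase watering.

Increasing irrigation now could mean watering maize that already has enough. The threshold belongs to the old optics, and a new grating can offset the index despite white referencing. Overestimating R970/R880 by 2% moves it about 0.01 toward dry, however repeatable the scans. Evidence on such offsets is sparse, so determine the size and direction yourself.

Remedy: Borrow a unit matching the old configuration. Scan the same plots, from wet to dry, with both units simultaneously, matching height, field of view, panel and smoothing. Plot each difference, old minus new, against the pair's mean. If there is no trend, add the mean difference to this summer's values. Otherwise, convert them by Deming regression, which allows error in both units.

Confirm that corrected differences center on zero in fresh plots, preferably on another day. Then reapply the threshold, treating values within the combined measurement and calibration uncertainty of it as undecided.

If the old configuration is unavailable, check leaf water potential and establish a new threshold. Schedule overlapping readings before the next refit.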